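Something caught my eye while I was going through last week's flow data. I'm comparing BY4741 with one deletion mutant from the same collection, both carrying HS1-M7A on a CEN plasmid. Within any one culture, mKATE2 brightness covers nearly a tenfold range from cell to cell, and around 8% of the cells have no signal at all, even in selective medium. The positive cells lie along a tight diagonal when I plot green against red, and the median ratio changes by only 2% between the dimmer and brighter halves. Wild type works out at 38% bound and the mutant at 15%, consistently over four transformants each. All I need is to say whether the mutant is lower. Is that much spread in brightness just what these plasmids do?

Yes, that spread is normal for a CEN plasmid. Copy number, cell size and expression all vary between cells, and together they can easily give a tenfold range. The 8% with no signal is ordinary too, because cells keep losing the plasmid at division and linger for a while under selection.

Your own data show that it isn't affecting the readout. The tight diagonal means the ratio is cancelling out expression differences, and a 2% shift between the dim and bright halves is far too small to account for 38% versus 15% bound. With that result consistent across four transformants each, you can say the mutant has lower sensor occupancy, indicating less labile heme.

Use the same mKATE2-positive gate for both strains, take the median ratio for each transformant, and plot the four percent-bound values per strain. If you want a p value, run Welch's t test on those values, with n = 4. Report the difference as occupancy, since it doesn't scale linearly with heme concentration. There is nothing here you need to repeat.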